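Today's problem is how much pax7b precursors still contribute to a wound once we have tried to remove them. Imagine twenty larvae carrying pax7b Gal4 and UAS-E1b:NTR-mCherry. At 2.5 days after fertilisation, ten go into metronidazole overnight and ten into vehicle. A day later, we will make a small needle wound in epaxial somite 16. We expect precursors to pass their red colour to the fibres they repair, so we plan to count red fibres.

The colour alone will mislead you here. In the ablated fish, wounding makes fibres turn red rapidly, and then that colour fades. Count them and you credit the precursors with too much, so your ablation looks worse than it was. We do not know how many fibres do this or for how long, but real new fibres are scarce after ablation, so a few are enough to matter. Your ten vehicle fish will show none of it.

What separates the fibres is their history. Take a stack through somite 16 before the needle goes in, because superficial fibres are often red already. Repeat at about two hours, one day and two days, leaving the settings alone. Let the vehicle fish show you when new label normally arrives. Should early colour persist, or appear in those controls too, check for fusion before rejecting it.

Show your counts both with and without the fading fibres, since the gain in accuracy is unknown. The number you call precursor contribution is the fibres that turned red after the first few hours and stayed red.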